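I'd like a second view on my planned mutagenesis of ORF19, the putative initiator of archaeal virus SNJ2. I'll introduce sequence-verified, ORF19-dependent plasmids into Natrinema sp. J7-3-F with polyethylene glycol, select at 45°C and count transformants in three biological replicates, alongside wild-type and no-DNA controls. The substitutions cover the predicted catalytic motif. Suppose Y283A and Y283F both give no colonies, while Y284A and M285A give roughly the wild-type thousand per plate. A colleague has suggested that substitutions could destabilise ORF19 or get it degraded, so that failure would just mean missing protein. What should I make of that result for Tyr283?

An empty plate tells us that the plasmid failed to establish, so let's follow it through the procedure and see what could single out the two Tyr283 mutants.

Polyethylene glycol transformation of haloarchaea normally involves stripping the surface layer with EDTA, and the resulting spheroplasts are easily lysed by residual detergent or a drop in salt. Recovery and selective plating lose more cells, and the host may restrict incoming DNA. But those steps act on cells and DNA, and our plasmids differ by only a codon. A bad preparation could empty a plate, but we would need roughly a thousandfold loss in both Tyr283 constructs while their neighbours were spared. With comparable DNA preparations, that is very unlikely.

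The conditions that act on the protein are the salty cytoplasm and 45°C, which brings us to your colleague's point. Y283A removes a whole aromatic ring and could well disturb folding, so alone it would be weak evidence. Y283F keeps the ring and removes only the hydroxyl. Losing a hydrogen bond typically costs something like 0 to 2 kcal/mol, and here that would have to eliminate nearly all functional protein, at an ordinary growth temperature for this host. Meanwhile, we can cut the adjacent tyrosine or methionine down to alanine without an evident penalty. Those side chains may point in different directions, so instability isn't excluded, but the region hardly looks fragile. By contrast, if the hydroxyl is the nucleophile that nicks DNA, complete failure of both mutants is exactly what we expect.

We should conclude that Tyr283, and very probably its hydroxyl, is essential for ORF19-dependent replication, making it the likely catalytic tyrosine, while Tyr284 and Met285 are dispensable in this assay. Missing protein is a much less likely explanation. An immunoblot of the mutants expressed from an independently replicating vector would address that objection, and a nicking or covalent DNA adduct assay would be needed to establish the chemistry directly.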